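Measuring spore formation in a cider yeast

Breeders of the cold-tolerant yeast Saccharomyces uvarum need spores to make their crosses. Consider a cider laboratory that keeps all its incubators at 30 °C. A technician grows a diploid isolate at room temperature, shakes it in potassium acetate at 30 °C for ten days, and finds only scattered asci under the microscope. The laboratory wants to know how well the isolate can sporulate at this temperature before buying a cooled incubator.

Repeat the measurement on agar. For this species, 30 °C is near the upper limit for sporulation, where a strain may barely sporulate in liquid yet convert most cells on plates. Resuspend a 5 mL overnight YPD culture, grown at 25 °C, in 450 µL sterile water. Spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). After ten days at 30 °C, divide asci by asci plus unsporulated cells. Evidence covers few strains, so run liquid alongside and keep whichever yields more tetrads.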